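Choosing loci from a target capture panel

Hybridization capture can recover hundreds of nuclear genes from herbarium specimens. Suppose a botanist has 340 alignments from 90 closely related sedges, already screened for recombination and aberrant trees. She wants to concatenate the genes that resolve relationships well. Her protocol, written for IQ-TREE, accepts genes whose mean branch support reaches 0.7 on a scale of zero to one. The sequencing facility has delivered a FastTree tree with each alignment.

Rebuild the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` before applying the threshold. Average each tree's internal supports, counting zeros, and divide by 100. The delivered trees are unsuitable for this threshold because FastTree's SH-like values run well above IQ-TREE's SH-aLRT values. A rule that would reject about half the genes may then reject hardly any. The gap's size is uncertain for capture data, so anyone retaining FastTree should score a sample both ways and find the threshold that best matches IQ-TREE's choices.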